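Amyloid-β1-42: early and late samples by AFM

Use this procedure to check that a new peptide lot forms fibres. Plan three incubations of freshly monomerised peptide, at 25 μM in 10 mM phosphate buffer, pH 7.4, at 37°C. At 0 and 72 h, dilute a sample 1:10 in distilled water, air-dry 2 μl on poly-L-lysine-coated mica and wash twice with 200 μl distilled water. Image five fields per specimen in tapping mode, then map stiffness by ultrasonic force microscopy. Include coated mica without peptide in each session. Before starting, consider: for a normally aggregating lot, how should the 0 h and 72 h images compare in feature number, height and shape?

Drying deposits buffer along with your peptide, so it is worth asking whether salt could pass for aggregates. After dilution, each drop holds 2 nmol of phosphate, roughly 0.3 μg of salt, against about 23 ng of peptide. Several percent of that salt would have to survive to rival the peptide. These salts are very soluble, however, and dissolving all of it in one 200 μl wash gives only 10 μM. Two washes should clear it. Salt would also affect both time points alike and would hardly produce long, uniform, flexible threads only at 72 h.

Drying also concentrates the peptide and could create some clusters in your starting sample. Minutes of evaporation are unlikely to mimic three days at 37°C, so this only means that small particles at 0 h need not have existed in solution.

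For a normal lot, expect numerous small, rounded features at 0 h, roughly 1 to 4 nm high, with few or no fibres. Individual monomers may be lost in the polylysine texture. At 72 h, expect fewer separate objects, because each fibre incorporates many small units. They should be elongated and generally taller, roughly 4 to 10 nm high and hundreds of nanometres to micrometres long, with higher tangles and some remaining globules and protofibrils. Coverage may be patchy. Compare heights, since the tip broadens widths, and use the stiffness maps as supporting contrast. That shift from dots to fibres, with none on the coated blank, would show that the lot forms fibres.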